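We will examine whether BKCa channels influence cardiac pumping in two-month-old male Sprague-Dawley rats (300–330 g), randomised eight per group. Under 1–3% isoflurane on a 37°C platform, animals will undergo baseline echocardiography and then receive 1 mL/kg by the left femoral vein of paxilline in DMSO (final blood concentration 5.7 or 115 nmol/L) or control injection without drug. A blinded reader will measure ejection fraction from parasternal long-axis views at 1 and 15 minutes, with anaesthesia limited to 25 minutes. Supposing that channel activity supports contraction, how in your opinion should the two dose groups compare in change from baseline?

Your vehicle deserves a look first. At 1 mL/kg, each rat receives about 0.3 mL into roughly 20 mL of blood, or around 1.5% DMSO initially if it is undiluted. That can cause haemolysis and transient changes in pressure, heart rate and contraction, particularly at one minute. However, both dose groups receive the same volume of the same vehicle, so its effect should largely cancel between them. To hide the dose difference, it would have to depress the heart so severely that little further fall was possible, which is unlikely with a slow injection. Your drug-free control should contain the same DMSO, so that you can tell how much of each change belongs to paxilline.

The other question is whether the doses give different degrees of block. Paxilline inhibits mostly closed channels with a half-maximal concentration of roughly 10 nmol/L, and is weaker when channels are often open. On that basis, 5.7 nmol/L would block roughly a third at best and 115 nmol/L roughly nine tenths. Protein binding and redistribution will lower the free concentrations, perhaps considerably. This could shrink both responses, especially by 15 minutes, but it would not reverse their order, and the low dose is very unlikely to saturate the channels.

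If channel activity supports contraction, I would expect ejection fraction to fall further from baseline at 115 nmol/L than at 5.7 nmol/L, with the low-dose group showing a small fall or resembling the vehicle control. The separation may narrow by 15 minutes as the drug redistributes, and any shared DMSO effect should shift both groups without changing that ranking.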